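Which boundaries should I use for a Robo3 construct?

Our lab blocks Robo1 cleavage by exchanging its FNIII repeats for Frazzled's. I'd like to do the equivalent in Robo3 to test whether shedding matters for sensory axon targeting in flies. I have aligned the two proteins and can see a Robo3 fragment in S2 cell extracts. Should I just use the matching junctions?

Don't rely on them. In cultured cells, that exchange leaves Robo3 just as cleavable and eliminates detectable binding to RPTP69d, which boosts its surface level. Targeting errors could therefore be unrelated to shedding. Other boundaries might work, but none is validated.

Identify your fragment's new terminus by mass spectrometry and mutate narrowly around it. Before making flies, compare with similarly expressed wild type. Demand a lower fragment / (fragment + full-length) value, less ectodomain in the medium, preserved Slit and RPTP69d co-immunoprecipitation, and a normal RPTP69d-induced increase in surface-to-total receptor.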